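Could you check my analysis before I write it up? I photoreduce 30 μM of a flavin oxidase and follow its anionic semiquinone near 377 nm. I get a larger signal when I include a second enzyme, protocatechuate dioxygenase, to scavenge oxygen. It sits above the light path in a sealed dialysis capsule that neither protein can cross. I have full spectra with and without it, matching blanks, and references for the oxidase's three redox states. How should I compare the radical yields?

Fitting with free-protein references is the standard approach, and it can undercount radicals when a partner binds the flavoprotein and lowers its semiquinone absorbance. That requires contact, however, and your membrane keeps the two proteins apart. Go ahead with the fit.

Subtract the matching blanks, then fit each spectrum as A(λ) = path length × Σ εᵢ(λ)cᵢ, including oxidized flavin, semiquinone and hydroquinone. Check that the residuals show no pattern and the concentrations total 30 μM. Divide the semiquinone concentration by that total, and compare the two conditions at equal illumination times.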